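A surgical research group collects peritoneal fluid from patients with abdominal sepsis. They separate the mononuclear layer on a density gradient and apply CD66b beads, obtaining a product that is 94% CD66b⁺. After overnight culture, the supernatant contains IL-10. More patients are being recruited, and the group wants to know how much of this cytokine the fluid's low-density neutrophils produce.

Question 1. Does 94% purity establish that neutrophils made the IL-10?

No. In septic blood, these beads can collect CD66b-low monocytic cells alongside CD66b-high granulocytes, and both count as positive. Monocytes can secrete abundant IL-10.

Question 2. Does the same happen in peritoneal fluid?

That is uncertain, so CD14 staining is necessary. Plot it against CD66b on live singlets, including those with monocyte scatter, and quantify both populations in each product.

Question 3. What should they do if both appear?

They should sort CD66b-high CD14⁻ cells and repeat the culture before crediting neutrophils.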